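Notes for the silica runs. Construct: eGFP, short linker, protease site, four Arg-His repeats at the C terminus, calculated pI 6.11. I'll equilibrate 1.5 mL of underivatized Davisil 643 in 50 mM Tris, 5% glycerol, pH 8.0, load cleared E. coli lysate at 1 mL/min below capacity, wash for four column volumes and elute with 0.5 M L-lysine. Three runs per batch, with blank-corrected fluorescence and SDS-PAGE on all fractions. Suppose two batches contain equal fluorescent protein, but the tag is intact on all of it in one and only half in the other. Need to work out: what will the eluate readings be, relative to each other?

I start from the fact that eGFP fluoresces with or without its tail, so the two loads will read alike. The eluate reports only what the silica retains. At pH 8 the surface is negative, and the four clustered arginines provide a local binding patch even though the protein as a whole is acidic.

Could eGFP stick without the tag? If a fraction f of the clipped protein were retained and eluted as well as the intact form, the ratio would be (1 + f)/2. I would need f around 0.2 just to move it from 0.5 to 0.6. Untagged eGFP is a compact, negatively charged protein at this pH, and Tris and lysate components compete for the surface, so I expect only a few percent to survive the wash. Four column volumes is 6 mL, enough to clear most unbound protein.

Next I check whether anything saturates or runs too slowly. An overloaded column could make the batches look alike, but I am loading below capacity. Contact time is roughly a minute or a little more, while a protein about 4 nm across should enter 15 nm pores in particles of roughly 50 µm within seconds to tens of seconds. Any modest capture loss should be proportional in both batches. Lysine at 0.5 M vastly exceeds the bound protein, so it will not run short.

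Lysine could also shift the pH and alter brightness, but eGFP is fairly steady in mildly alkaline solution and both eluates share the same buffer, so this cancels.

I therefore expect the half-intact batch to give about half the total eluate fluorescence of the fully intact batch, summed over fractions and read in the linear range. The missing half should appear in the flow-through and wash, and both eluates should show mainly full-length fusion on SDS-PAGE.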